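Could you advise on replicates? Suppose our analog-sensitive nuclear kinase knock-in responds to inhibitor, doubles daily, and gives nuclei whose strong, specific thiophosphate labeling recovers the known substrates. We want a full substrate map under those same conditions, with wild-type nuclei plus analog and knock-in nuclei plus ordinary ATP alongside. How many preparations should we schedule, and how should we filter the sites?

Use of the analog by other kinases is the usual concern, and your wild-type control covers it.

Before counting samples, I'd ask whether a line built for shutting an enzyme down can also generate enough product to measure. Too little enzyme, or too few vacant targets, can prevent that. This is probably why CDK12 knock-in nuclei can need additional analog-sensitive kinase, verified to bind its cyclin. But such a shortage would show as faint labeling and missing known substrates, and you have the opposite on both counts.

Use the knock-in as it is. Schedule at least two preparations of about 1 mg nuclear protein each, keep sites found in every replicate, and discard any found in either control.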